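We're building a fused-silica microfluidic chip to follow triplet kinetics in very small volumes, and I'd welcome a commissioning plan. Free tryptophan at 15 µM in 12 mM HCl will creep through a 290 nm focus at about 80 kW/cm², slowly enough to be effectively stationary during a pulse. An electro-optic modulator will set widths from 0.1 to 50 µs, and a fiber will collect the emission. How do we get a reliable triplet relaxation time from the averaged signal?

Your feed solution matters most. At about pH 1.9 and this irradiance, unbuffered tryptophan gives a curve that dips in the first 200–300 ns and turns upward from 0.5 to 10 µs. On a new instrument you might blame the modulator, but the solution does this itself, most likely through light-driven proton transfer. The upturn could obscure the relaxation you want to time.

Prepare three syringes at the same tryptophan concentration and a final pH of 1.9. Leave the first unbuffered, put 40 mM HEPES in the second, and give the third enough NaCl to match the second's ionic strength. That much HEPES reduces the upturn to a negligible level and also makes the early dip smaller. A few hundred micromolar won't be enough.

Run each at your highest irradiance, flushing well between them. Should salt also abolish the upturn, doubt the proton-transfer account and choose whichever additive suits the chip. If only HEPES does, make it your standard feed and fit the relaxation time from those curves.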